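When does adding nothing fail to give a zero dose? Consider glioblastoma cells grown with human platelet lysate. Something unidentified in this medium can activate interferon signalling before any test compound arrives, probably muting the measured response. Moving the cells into bovine serum should lower that baseline.

Wheat without the transporter MTP1 is a starker case. Unable to store surplus zinc safely, it is sterilised by plain compost, and sets seed when fed roughly a hundredth of the usual zinc. In each case, a standard environment already delivers an effective dose.

**Worked case**

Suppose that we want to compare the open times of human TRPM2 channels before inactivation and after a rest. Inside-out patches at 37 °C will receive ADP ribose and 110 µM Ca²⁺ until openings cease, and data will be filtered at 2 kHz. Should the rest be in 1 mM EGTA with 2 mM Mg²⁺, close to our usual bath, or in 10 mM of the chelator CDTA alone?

The resting solution is this experiment's compost. EGTA leaves Ca²⁺ at around a nanomolar, far too little to activate the channel, but probably enough to keep the tightly binding inactivated state occupied. The patch would stay silent, leaving no second set of openings and suggesting that the channels were ruined.

Take the CDTA. Human TRPM2 regains part of its activity when free Ca²⁺ reaches low picomolar levels, although, unlike the wheat, it is not fully rescued. Make up 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES at pH 7.1. Exclude Mg²⁺, which ties up the chelator, and ADP ribose, which favours continued inactivation. Try rests of up to several minutes, then record from the instant that agonists return, because these recovered channels inactivate unusually quickly.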